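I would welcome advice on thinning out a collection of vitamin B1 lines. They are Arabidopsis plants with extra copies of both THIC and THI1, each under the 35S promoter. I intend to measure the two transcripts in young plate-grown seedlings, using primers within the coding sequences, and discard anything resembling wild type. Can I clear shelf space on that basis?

Hold on to them for now. With this pair of transgenes, seedlings can match wild type in total transcripts yet contain over tenfold more free thiamin. If the plant is cutting back its own copies, which is the likeliest reading, your primers see a gain and a loss cancelling.

Pair each total with an RT-qPCR assay that detects only the transgene and gives nothing in wild type. Then measure thiamin and both its phosphates individually by LC-MS/MS, since expressing lines can still disappoint. Give your shelf space to the expressers richest in total B1.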